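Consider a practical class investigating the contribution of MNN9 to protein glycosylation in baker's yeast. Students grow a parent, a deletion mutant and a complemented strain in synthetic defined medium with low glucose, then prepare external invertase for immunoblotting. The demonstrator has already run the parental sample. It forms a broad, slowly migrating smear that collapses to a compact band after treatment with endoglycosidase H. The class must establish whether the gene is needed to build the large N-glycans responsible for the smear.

A comparison with a mutant is informative only if the parent makes the structure of interest under the chosen conditions. Some fungi fail this requirement in defined media. Aspergillus fumigatus, for instance, resembles its och1 mutant in minimal medium, although the two differ in Sabouraud broth.

In this exercise, the parental smear and its sensitivity to endoglycosidase H show that the requirement is met. Large N-glycans are present on this very protein in this very medium, and the standard mobility comparison is appropriate.

Divide each preparation in two, digest one portion with endoglycosidase H, and incubate the other without enzyme. Run all six samples on one gel with size markers. If untreated mutant invertase migrates faster than the parental form, and complementation restores the smear, the change is attributable to MNN9. The digested samples should migrate together, showing that the difference lies in the N-glycans.

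No additional medium is needed. Claims about exact composition or linkage would, however, require mass spectrometry and specific mannosidase digestions.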